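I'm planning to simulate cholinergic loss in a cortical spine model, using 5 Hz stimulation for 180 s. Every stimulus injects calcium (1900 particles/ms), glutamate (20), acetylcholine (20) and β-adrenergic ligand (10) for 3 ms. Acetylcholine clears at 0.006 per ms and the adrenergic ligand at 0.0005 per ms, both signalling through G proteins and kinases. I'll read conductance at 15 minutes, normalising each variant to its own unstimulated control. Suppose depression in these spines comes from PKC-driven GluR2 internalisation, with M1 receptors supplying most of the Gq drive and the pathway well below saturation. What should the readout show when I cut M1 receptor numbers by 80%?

M1 receptors activate Gq, which stimulates phospholipase C to make diacylglycerol. Together with calcium, this activates PKC, which phosphorylates GluR2 and promotes its removal from the membrane. Acetylcholine in your model has a clearance time constant of about 170 ms, against 200 ms between stimuli, so the 900 pulses provide a fluctuating but sustained drive for the whole three minutes.

An 80% receptor cut could have little effect if the remaining fifth were enough to drive the pathway fully. That requires spare capacity from a saturated step, whereas your pathway is well below saturation and M1 supplies most of its Gq. The loss will therefore carry through to less diacylglycerol, less active PKC and less GluR2 internalisation. The calcium and β-adrenergic inputs are the same in both variants, and glutamate-driven Gq is too small a share to replace what is lost.

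The readout should show substantially weaker depression. At 15 minutes, normalised conductance will be higher in the reduced-M1 variant than in the intact model, moving back towards 1. Since each has its own unstimulated control, that difference reflects the response to stimulation even if resting conductance shifts.

Some depression may remain through the surviving M1 receptors and other Gq input. It need not shrink by exactly 80%, because PKC activation and the conversion of receptor numbers into conductance are not strictly linear.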